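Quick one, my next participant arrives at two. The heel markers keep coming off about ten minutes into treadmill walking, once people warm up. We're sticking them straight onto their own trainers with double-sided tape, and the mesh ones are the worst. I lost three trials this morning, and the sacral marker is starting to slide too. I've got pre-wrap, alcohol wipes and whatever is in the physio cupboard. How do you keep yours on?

Tape alone won't hold on warm, flexing mesh, so strap the marker bases on mechanically. Before two, I'd do this:

- For the heels, wipe the shoe with alcohol and let it dry fully. Run rigid zinc oxide tape around the heel counter and forward along both sides, anchoring it on the smooth midsole. Stick the marker to that, then cut a small hole in a second strip and fit it over the base, leaving the ball clear.
- For the sacrum, the problem is probably sweat or the waistband. Clean and dry the skin, add adhesive spray if the cupboard has it, and cover the base with a holed patch of kinesiology tape or Hypafix with rounded corners. Ask about adhesive allergies, and tape clothing out of the way.
- If the mesh still won't take tape, wrap a figure of eight around the heel and under the arch, keeping the tread mostly clear. Pre-wrap won't hold much alone.

Mark each position with a pen dot on the tape or skin, and do all the taping before the static trial. Point a fan at the participant, and press on every marker after the warm-up. If one comes off, replace it on its mark and repeat the static.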